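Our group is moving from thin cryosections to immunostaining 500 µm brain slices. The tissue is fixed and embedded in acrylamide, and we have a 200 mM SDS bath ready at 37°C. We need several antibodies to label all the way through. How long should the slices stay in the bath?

Start with 48 hours, however cloudy they look. One to two days generally works best, and by three, staining becomes shallower, probably because SDS harms epitopes. Labs differ on this, so try all three durations on slices from three animals. Stain for 18–24 hours and collect stacks at fixed settings. For each antibody, plot mean intensity within segmented structures minus the mean outside them against depth. Keep the duration whose curve stays above half its peak farthest in without losing brightness, then verify central labeling after a full three-day stain.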